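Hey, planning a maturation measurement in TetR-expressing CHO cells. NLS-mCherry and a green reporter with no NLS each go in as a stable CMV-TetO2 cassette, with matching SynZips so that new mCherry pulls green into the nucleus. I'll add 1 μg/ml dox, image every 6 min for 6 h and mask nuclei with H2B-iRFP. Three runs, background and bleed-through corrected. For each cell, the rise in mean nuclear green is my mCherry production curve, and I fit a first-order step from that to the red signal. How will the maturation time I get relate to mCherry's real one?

I picture the cell just before dox arrives. TetR is sitting on both CMV-TetO2 cassettes, so green is repressed along with mCherry. Apart from leak, there is no pool of already fluorescent green waiting in the cytoplasm, and the method depends on that pool.

Once dox enters, the cell starts making both proteins. New mCherry binds new green and carries it into the nucleus, but both are initially dark. Nuclear green therefore rises only as green matures, probably tens of minutes behind production. Unbound green can also diffuse into the nucleus, raising the signal independently of mCherry. The curves could look smooth and repeat well, and background and bleed-through corrections would not reveal the problem.

Could dox itself disturb expression or localization? At 1 μg/ml for six hours, its off-target effects should be small beside its direct induction of the green cassette.

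So I expect your fitted time to be too short, because it mostly measures how far red maturation lags behind green. As a rough illustration, true mean times of 60 minutes for red and 25 for green would give about 35 minutes. A similarly slow green would give nearly zero or a failed fit. I would move green to a constitutive promoter without TetO sites, such as EF1α, and let an excess of mature protein accumulate. Then check that the cytoplasm is bright before dox, and that afterwards nuclear green rises as cytoplasmic green falls, with the whole-cell total nearly constant.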